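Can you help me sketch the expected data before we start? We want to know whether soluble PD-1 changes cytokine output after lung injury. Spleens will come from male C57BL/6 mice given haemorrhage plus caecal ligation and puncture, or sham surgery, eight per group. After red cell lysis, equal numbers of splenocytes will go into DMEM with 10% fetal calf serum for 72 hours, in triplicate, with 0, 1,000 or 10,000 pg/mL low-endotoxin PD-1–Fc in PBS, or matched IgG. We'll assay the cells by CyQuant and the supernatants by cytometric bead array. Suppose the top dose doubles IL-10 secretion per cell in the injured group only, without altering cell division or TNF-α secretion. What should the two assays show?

CyQuant measures DNA, and its usual protocol suits adherent, growing cells that stay put when the medium is removed. Splenocytes mostly float, so spin the plate before collecting supernatants and aspirate gently. Without a mitogen, few will divide and many will die over 72 hours, so the signal mainly reflects cells remaining. That background loss should be shared across doses within each group.

Could PD-1–Fc itself cause apoptosis and distort both readings? To hide a doubling, it would need to remove about half the secreting cells early in culture. Your top dose is only roughly 0.1 nM, the protein is low in endotoxin, and there is no good reason to expect such killing. Matched IgG also covers nonspecific Fc effects.

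I would sketch CyQuant as flat across doses and IgG within each group, probably below the seeding value, although injured and sham baselines may differ. The bead array should show roughly twice the IL-10 in injured-group cultures at 10,000 pg/mL compared with their untreated and IgG controls, provided baseline levels are quantifiable. That ratio should persist after normalising to CyQuant. Sham IL-10 and TNF-α in both groups should stay flat with dose, while your supposition leaves the response at 1,000 pg/mL open.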